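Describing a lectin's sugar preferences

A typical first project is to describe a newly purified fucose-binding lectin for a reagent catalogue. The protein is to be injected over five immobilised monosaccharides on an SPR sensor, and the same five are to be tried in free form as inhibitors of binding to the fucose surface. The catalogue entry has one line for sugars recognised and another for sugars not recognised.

The second line needs its own experiment. Tethering can keep a sugar out of its pocket, and inhibition overlooks pockets the reporter does not use. In the lectin PHL, galactose fails both tests while binding about as strongly as fucose.

Test every apparent negative as a free sugar by isothermal titration calorimetry. Match the buffers, subtract dilution heats and include fucose as a positive control. List sugars that bind with their Kd values. List a sugar as not detectably bound, stating the concentration range, only when titrations at two temperatures are both flat.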